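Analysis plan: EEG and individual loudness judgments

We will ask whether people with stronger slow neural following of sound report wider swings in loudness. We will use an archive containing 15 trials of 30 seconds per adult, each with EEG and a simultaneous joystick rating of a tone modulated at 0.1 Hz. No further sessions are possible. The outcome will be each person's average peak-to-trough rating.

Every trial includes rating, so the behavior being predicted could also shape the predictor. Rating adds weak phase locking at 0.2 and 0.3 Hz, and a harmonic sum could carry that task effect into the correlation. Our predictor will be the filtered fundamental alone.

**Cleaning.** We will suppress repeating transients by analyzing s0 − s1 + s2. Here s0 is the original trial, s1 its 0.5-second running mean, and s2 the result of filtering s1 with a 2-second median followed by a Gaussian of 1-second full width at half maximum.

**Predictor.** With L denoting log power averaged over trials at Cz and its neighbors, we will compute L(3/30 Hz) − [L(2/30 Hz) + L(4/30 Hz)]/2.

**Detection.** These tones leave no consistent fundamental after filtering, so detection comes first. We will test the predictor against zero and compare group mean phase locking, |mean(exp(iφ))| over trial phases φ, with 1,000 phase randomizations.

**Reporting.** We will state that rating was not controlled for and tabulate harmonics separately. A chance-level fundamental will be reported as no reliable slow response. Otherwise, we will correlate the predictor with rating range.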